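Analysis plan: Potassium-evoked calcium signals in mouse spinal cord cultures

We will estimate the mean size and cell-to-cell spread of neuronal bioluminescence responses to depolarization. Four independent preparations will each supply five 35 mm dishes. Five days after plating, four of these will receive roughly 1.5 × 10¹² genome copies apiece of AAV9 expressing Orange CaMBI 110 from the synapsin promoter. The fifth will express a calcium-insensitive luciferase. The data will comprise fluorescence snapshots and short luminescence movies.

**Recording day.** The target is day 4 after transduction. Longer expression would seem to promise brighter movies, but the overexpressed sensor aggregates into fluorescent puncta, potentially across much of a culture by day 5. Such cells are weakly luminescent and unresponsive, so they would lower our mean and suggest a false population of silent neurons. Preparations will be transduced on separate dates, allowing a missed session to be replaced at the same expression age.

**Readiness.** Support for this window is limited and qualitative, and our cultures may differ. We will therefore score puncta at high magnification every day from day 3. Acquisition will begin once fluorescence is diffuse and potassium increases measurable luminescence in a sister dish.

**Weak signal.** Dimness alone will not justify a delay. Cultures with faint, uniform fluorescence may receive an additional day. Largely punctate cultures will be replaced by fresh ones, imaged earlier or given less virus.

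**Eligibility.** A scorer without access to the movies will classify each neuron from its snapshot. Punctate neurons will be excluded whatever the recording day, and the excluded fraction will be given for every dish. Diffuse neurons will be retained even if they do not respond.

**Acquisition.** Movies will be taken in 100 µM furimazine through a high-aperture 40× objective without an emission filter, at 2 seconds per frame with 2×2 binning. Potassium will be raised to 30 mM after baseline frames.

**Calculation.** Background subtraction will give L(t). To account for substrate depletion, each cell's unstimulated frames will be fitted to B(t) = (B₀ − P)exp(−kt) + P, where B₀ is initial brightness, P is the plateau and k is the rate constant. The outcome will be the peak of L(t)/B(t) − 1, summarized by its mean and standard deviation within each preparation.

**Validation.** Eligible neurons should show modest increases, and the luciferase control should change very little. A substantial control response will prompt a search for addition artifacts before interpretation.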